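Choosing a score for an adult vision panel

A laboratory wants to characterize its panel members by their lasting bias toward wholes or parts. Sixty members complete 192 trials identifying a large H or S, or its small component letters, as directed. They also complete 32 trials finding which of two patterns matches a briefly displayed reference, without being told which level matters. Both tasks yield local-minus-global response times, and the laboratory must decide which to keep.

A bias can hold steady for an hour yet change by next week. Directed-letter bias behaves this way, retesting around 0.3-0.4, while matching bias can reach about 0.7. Ranking by split-half correlation, h, may thus select the less repeatable score. With at most eight matching trials per half-session median, even the corrected value, 2h/(1+h), makes an untrustworthy ceiling. Prefer matching initially, but verify it, since the supporting evidence is narrow. Retest the panel, bootstrap members' between-session correlations, and add matching trials if retest equals or surpasses a low h.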